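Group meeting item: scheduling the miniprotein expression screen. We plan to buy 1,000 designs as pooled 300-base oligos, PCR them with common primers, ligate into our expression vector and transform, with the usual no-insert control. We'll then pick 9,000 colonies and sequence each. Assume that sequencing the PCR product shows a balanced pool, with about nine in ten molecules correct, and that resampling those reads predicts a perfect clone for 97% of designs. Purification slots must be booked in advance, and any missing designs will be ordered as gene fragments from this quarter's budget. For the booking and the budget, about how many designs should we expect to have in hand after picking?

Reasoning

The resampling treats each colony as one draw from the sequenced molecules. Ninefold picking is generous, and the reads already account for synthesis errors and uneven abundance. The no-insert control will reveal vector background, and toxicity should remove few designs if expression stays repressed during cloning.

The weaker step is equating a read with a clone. Ligation, transformation and plating all lie between them. If those steps favour some designs, the colonies could be nine tenths correct and still contain the same favourites over and over. Would they, with identical lengths and ends?

That cannot be worked out from the plan. What has been observed experimentally is that cloning can strongly skew a balanced pool, and recovery at this scale can fall to about half. Picking more barely helps with depleted designs. The evidence is limited and some pools stay even, so this one needs measuring.

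One plate of sequenced clones would give the error rate but say little about coverage. Instead, scrape plates bearing far more than 9,000 colonies, keep sister plates for picking, and deep sequence the plasmids with minimal amplification. Resample those frequencies, counting absent designs as zeros and allowing for incorrect or failed picks.

If the pool is still balanced, a booking near 970 is justified. If many designs have become rare or vanished, the predicted recovery will level off early, and the money is better spent recloning or remaking them than picking more colonies.

Treat 970 as the best case. If you must commit before that measurement, book for about 500 designs in hand and reserve funds for about 500 fragments.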